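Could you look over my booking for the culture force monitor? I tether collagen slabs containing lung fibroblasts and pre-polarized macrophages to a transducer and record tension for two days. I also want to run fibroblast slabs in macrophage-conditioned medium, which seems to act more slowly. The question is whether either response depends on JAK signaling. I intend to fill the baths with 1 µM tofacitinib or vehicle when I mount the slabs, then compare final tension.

Give separate slabs their first dose at different times before tension rises, including some that start without drug. In fibroblast–monocyte collagen, tofacitinib can leave contraction untouched when added immediately yet largely block it a day later. TGF-β receptor inhibition can run the other way, so dosing only at mounting risks a false negative.

1. Record untreated traces to locate each lag. Macrophage-driven contraction may finish within two days, while conditioned medium may need about four.
2. Assign replicate slabs to vehicle or to dosing at mounting, one-third or two-thirds through the lag. Include 24 h if it precedes the rise.
3. Add drug to the existing bath, counting slab volume toward the 1 µM calculation. Match vehicle at every addition.
4. Compare final tension with vehicle using paired donor means, naming a delayed arm as primary beforehand.
5. Confirm phospho-STAT3 suppression in parallel slabs before believing a negative.

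Repeated dosing is a useful extra arm, but early exposure might itself alter the response. The best timing is poorly established, so let your own traces set the schedule.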